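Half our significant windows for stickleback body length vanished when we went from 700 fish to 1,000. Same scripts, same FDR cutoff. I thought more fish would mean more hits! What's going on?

My best bet is that many of the original windows were only just significant. With modest power, the hits are partly those that got lucky in that sample, and they slip back as you add data (the winner's curse). FDR cutoffs amplify this, since losing a few hits tightens the threshold for the rest. Still, 300 comparable fish should increase discoveries on average, so if the total halved, check the new fish carefully.

1. Start with threshold noise. Were the lost windows borderline, and did others replace them? If you use knockoffs, rerun both datasets with ten or so seeds, because the random draw alone can change the list considerably. Multiple or derandomised knockoffs will steady it.

2. The new fish may differ in phenotype. Plot length by batch, sex, age and site or tank. Look for standard versus total length, different units, or fresh versus preserved measurements. Correct any errors and include the relevant covariates.

3. They may differ in ancestry. Colour a genotype PCA by batch and compare QQ plots. Mixing populations or families can mask real effects or weaken earlier spurious ones, so use a mixed model with a kinship matrix.

4. IDs or genotypes may have gone wrong in the merge. Check that phenotypes were joined by ID, compare genetic with recorded sex, and compare depth and missingness between batches. Also confirm that the variants in the lost windows still pass your filters.

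The quickest way to separate these is to estimate the old lead variants' effects in the new 300 alone. Ignore significance and plot them against the original effects. Smaller effects mostly in the same direction suggest winner's curse. No agreement even at your strongest loci suggests scrambled IDs, a different population or confounding in the original scan.

If everything checks out, report the results from all 1,000 and treat the vanished windows as unconfirmed.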